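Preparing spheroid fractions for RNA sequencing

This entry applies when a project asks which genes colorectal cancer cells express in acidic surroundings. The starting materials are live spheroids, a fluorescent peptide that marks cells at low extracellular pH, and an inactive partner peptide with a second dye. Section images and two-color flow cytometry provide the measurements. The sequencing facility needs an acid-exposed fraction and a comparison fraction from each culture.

1. Grow spheroids to at least about 500 µm and confirm that necrosis is minimal. Small ones may not acidify, and dead tissue can disturb labeling.

2. Label them intact for 24 hours with 2 µM pH-low insertion peptide (pHLIP) variant 3 and matched K-pHLIP, the non-inserting control. Use both together for sorting and each separately for imaging. The long exposure probably lets inserted peptide build up.

3. Wash the imaging spheroids, fix in 4% paraformaldehyde, and take 5 µm equatorial cryosections. Glancing cuts can miss the target cells.

4. Plot background-subtracted fluorescence by depth in 20 µm bins. Expect a moderately stained outer 50 µm, a low band at about 50-100 µm, and a far brighter core. Although poor penetration would suggest fading toward the middle, acid-dependent retention dominates by this time. Anyone who assumes that the brightest cells came from the surface will interpret the expression data backward.

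5. Confirm that only pHLIP rises beyond the low band, which identifies the acidic compartment. Both peptides mark the rim, suggesting adsorption. To allow for different dyes, you can use S(d) = P(d) − K(d) × P(rim)/K(rim), with P the probe intensity, K the control intensity, and d the depth.

6. Postpone sorting if the core is faint. Change labeling time to test delivery and spheroid size to test acidification. Validate every new line, because the expected profile rests on one colorectal line and may not extend to shorter labeling or other variants.

7. Wash and dissociate the unfixed, double-labeled spheroids. Compensate for spectral overlap so that one dye does not mimic the other.

8. Collect pHLIP-positive, control-negative cells as the acid-exposed fraction and pHLIP-negative cells for comparison. A gate on pHLIP alone would contaminate the acidic sample with rim RNA.

9. Sequence both fractions. Enriched oxidative phosphorylation and fatty acid metabolism transcripts lend indirect support to the assignment. Do not attach a pH value to either fraction without separate calibration.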